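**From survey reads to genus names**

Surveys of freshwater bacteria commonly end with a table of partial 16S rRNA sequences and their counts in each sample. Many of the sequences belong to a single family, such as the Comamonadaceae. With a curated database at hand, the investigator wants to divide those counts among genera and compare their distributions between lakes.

Such reads come from amplifying a short gene segment, in which related genera differ at few positions. Slightly misaligned references can therefore distort groups and their labels. Lhab-A2, for example, apparently unites *Limnohabitans* with *Polaromonas* relatives, so adopting nearest labels can overcount *Limnohabitans*.

Instead, pool the reads, the candidate groups' references and near-complete sequences from cultures of all neighbouring genera. Remove gaps and realign the whole set with MAFFT. Infer trees at full length and at read length, and assign genera only where supported groups persist. Elsewhere, give the family and database label.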